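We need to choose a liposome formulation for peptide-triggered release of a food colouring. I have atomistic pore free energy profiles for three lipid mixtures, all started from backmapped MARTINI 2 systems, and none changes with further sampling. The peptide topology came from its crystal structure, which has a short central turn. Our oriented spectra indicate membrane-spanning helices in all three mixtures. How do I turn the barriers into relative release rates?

Check the pores before estimating rates, which depend exponentially on these barriers. That coarse-grained turn can trap U-shaped peptides that persist after backmapping, adding tens of kJ/mol even to stable profiles. The error need not cancel between mixtures.

Assign every residue as helical, rebuild the pores, and repeat the sampling, counting spanning and folded peptides before and after conversion. Then estimate nucleation rate ratios as exp(−ΔΔG‡/RT), where ΔΔG‡ is the barrier difference, assuming similar prefactors.

Experience with this assignment varies between labs, so compare both sets of predictions with measured leakage.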